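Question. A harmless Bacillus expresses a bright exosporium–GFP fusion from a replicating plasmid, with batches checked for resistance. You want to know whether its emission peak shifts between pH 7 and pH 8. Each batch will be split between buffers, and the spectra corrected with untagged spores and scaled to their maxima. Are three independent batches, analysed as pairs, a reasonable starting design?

Model answer. The batches are approved by a marker that lies several steps before fluorescence, and an early sign overstates success when later steps fail. Indeed, plasmid fusions can leave many spores dark despite over 99% retention, while single chromosomal copies are dimmer but label over 90%.

That misleads only if the answer depends on how many spores glow. Here the measurement is a wavelength. Dark spores contribute background, which is subtracted, and reduce the height of the spectrum, which scaling removes. They may well be present, but cannot move the GFP peak.

Keep the plasmid and use the three batches. Record both buffers with identical settings, calculate the difference in peak wavelength for each batch, and report the mean difference with its confidence interval.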